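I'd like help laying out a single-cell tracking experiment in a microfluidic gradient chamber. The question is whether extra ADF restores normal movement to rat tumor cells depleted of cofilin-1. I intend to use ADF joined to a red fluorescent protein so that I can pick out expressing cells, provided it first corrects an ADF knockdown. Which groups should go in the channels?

Load control cells and four cofilin-depleted groups: unrescued, cofilin-restored, ADF fusion and untagged ADF. Make every construct knockdown-resistant, and identify the untagged group's expressing cells with a separately expressed marker.

That last group matters most, because tagged ADF can fix its own knockdown while failing to replace cofilin where untagged ADF succeeds. Compare their abundance on an anti-ADF blot.

Claim that ADF cannot substitute only if cofilin rescues and untagged ADF also fails despite sufficient expression and successful self-rescue. If you omit that group, restrict any negative conclusion to the fusion.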